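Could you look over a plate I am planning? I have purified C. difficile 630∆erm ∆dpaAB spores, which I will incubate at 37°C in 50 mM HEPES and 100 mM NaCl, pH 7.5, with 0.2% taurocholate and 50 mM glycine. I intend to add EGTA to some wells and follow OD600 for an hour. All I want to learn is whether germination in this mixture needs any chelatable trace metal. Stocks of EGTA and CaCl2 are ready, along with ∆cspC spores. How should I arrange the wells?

You are asking only whether some trace metal is needed, and chelation suits that question. EGTA misleads when it serves as a "minus-calcium" control for deciding whether calcium is a co-germinant. These spores germinate in your mixture without added calcium, yet just 2–10 µM EGTA inhibits them, and stripping out a metal disrupts every process that uses it. Since you are assigning no signal or cofactor role, that ambiguity does not affect you.

Run an EGTA series covering 2–10 µM and choose the lowest dose that largely blocks germination. Then compare four conditions: no addition, that dose of EGTA, equimolar CaCl2, and both together. At 5 µM, expect a large block, partial recovery with calcium, and no extra stimulation from calcium alone.

Untreated spores lose only 10–15% of their OD600 in an hour, so include the ∆cspC spores to account for settling, and confirm weak responses by blotting for SleC cleavage. Go ahead with EGTA, and report a block relieved by add-back as evidence that a chelatable trace metal is needed.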